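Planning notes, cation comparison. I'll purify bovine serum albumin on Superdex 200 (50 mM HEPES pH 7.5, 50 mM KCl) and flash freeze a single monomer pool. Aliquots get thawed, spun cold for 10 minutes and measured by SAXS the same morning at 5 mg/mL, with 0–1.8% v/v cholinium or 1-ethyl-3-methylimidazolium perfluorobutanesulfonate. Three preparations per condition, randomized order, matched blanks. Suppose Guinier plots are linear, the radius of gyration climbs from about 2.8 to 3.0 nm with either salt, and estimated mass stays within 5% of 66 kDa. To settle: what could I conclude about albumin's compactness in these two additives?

A larger radius can come from association as well as expansion, so I first considered dimers forming after purification. Taking a dimer radius of roughly 4 nm, you would need about 8% of the protein dimerized to move 2.8 to 3.0 nm. That would raise the mass by about 8%, outside your range, though not by much. More persuasively, spontaneous dimerization over a morning should be slight, and a single pool measured in random order gives it no reason to track dose. Salt-induced association could track dose, but would produce a rising mass too.

The other candidate is bound perfluorobutanesulfonate, which is electron-dense and could enlarge the apparent radius without moving the protein. Blanks would not subtract it. However, I estimate that explaining the whole shift would take roughly twenty surface-bound anions, raising forward scattering by around 30%. A steady mass from concentration-normalized I(0) would exclude that, so use this estimate, since Porod volume is less sensitive to binding.

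With that mass holding steady, you could conclude that albumin remains essentially monomeric and becomes modestly less compact in both additives, with a radius about 7% larger. That fits slight domain opening or elongation and is far too small for global unfolding. P(r) and dimensionless Kratky plots from the same data would help describe the change. Neither cation has a detectably greater effect, which is consistent with the shared anion driving it, although this comparison alone does not establish that.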